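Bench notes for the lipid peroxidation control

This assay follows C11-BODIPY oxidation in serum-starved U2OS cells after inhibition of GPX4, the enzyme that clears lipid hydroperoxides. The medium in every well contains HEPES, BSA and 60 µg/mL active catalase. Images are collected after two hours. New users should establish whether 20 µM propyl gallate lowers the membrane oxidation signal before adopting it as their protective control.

Propyl gallate can amplify responses to extracellular H₂O₂, such as starvation-induced filopodia, probably by making it from superoxide. Here the medium already destroys that peroxide, and the readout follows lipid radicals, so the standard comparison applies.

1. Add propyl gallate or matched ethanol with the inhibitor, so that solvent effects cancel.
2. Include wells without inhibitor to define the baseline.
3. Compare green-to-red ratios across independent experiments, since ratios correct for dye loading.
4. Accept a reproducible decrease as protection, because propyl gallate traps the radicals that oxidize this dye.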